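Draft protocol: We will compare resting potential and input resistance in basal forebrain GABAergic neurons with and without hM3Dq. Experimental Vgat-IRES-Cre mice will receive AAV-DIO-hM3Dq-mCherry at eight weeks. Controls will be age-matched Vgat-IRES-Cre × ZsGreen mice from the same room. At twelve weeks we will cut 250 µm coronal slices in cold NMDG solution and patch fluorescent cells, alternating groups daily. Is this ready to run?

Comments: The two groups acquire their labels over different spans of life. An inherited reporter collects every cell that has ever made Cre, while an injected one finds only cells making it after surgery. The same driver can therefore select different populations.

In this region the gap can be large. The Vgat cross can mark well over half of the cholinergic neurons, against a few percent with adult virus. Your controls could contain cholinergic cells that the experimental group largely lacks, and you would blame the receptor for a difference in cell type. This depends on the driver, as ChAT-Cre crosses are usually about as specific as virus. Experience also differs across labs, so revise the controls and verify both groups.

1. Inject reporter-free Vgat-IRES-Cre controls at eight weeks with about 30 nl of AAV10-hSyn-DIO-mCherry, starting at a few times 10^12 genome copies per ml. Match serotype and volume between groups.
2. Include Cre-negative littermates. If they show label, lower the titer or change the batch.
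3. After four weeks, check a few mice by ChAT staining and Vgat in situ hybridization. Labeled cells should carry Vgat and rarely ChAT.
4. Once those checks pass, patch away from the injection track, filling cells with biocytin to confirm their identity.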